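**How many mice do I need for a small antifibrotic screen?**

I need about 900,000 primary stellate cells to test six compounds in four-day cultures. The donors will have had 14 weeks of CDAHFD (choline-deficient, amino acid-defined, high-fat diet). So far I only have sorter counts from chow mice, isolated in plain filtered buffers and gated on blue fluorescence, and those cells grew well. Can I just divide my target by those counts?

Put antibiotics in every buffer from digestion onward, and run a pilot before fixing animal numbers. Otherwise you could lose every plate, however many mice you use. CDAHFD livers probably harbor gut-derived bacteria, so your clean chow cultures offer little reassurance.

Use penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL for digestion, washing, the gradient, staining and sorting. Only the opening EGTA perfusion is exempt. Keep the medium supplemented too, as some bacteria may survive.

For the pilot, take one diet mouse and one chow mouse. Perfuse the fatty liver at 6 mL/min with 50 mL containing 375 U/mL collagenase I and 2 U/mL dispase. Give the minced tissue 25 minutes at 37°C, spin for 15 minutes at 600 g and skim off the fat. Use PBS for the wash before Nycodenz, because Gey's solution can cost you cells.

Then decide which cells you are screening. Although the liver is fibrotic, around a third of the gradient cells are swollen with droplets and glow green under the 488 nm laser. Blue gating alone can pool them with quiescent cells. Draw a green gate against chow, and use a 100 µm nozzle at 25 psi. On linear 561 nm side scatter, start with the middle range and confirm distinct droplets microscopically. These cells seem to be stellate, but that is unsettled, so co-stain for CD45, F4/80 and desmin.

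Plate the same day beside a buffer-only well and look for bacteria daily. If they appear only in diet wells, check the liver by 16S qPCR.

Finally, divide 900,000 by your manual live count per liver, since sorter counts run high. Expect roughly a quarter of a million green cells, about a fifth of them dead, which suggests five mice plus a spare. Match antibiotics across all wells, because their effects on drug responses are unknown.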